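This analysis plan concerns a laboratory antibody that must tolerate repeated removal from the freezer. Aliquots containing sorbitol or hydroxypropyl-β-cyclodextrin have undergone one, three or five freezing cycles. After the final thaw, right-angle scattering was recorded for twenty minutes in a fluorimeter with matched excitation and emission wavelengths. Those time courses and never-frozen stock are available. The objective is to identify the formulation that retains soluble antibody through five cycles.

The conventional analysis would pass formulations with zero slope, but aggregates formed during any cycle can persist without growing and pass too. Submillimolar cyclodextrin sometimes reduces damage, so dose will not settle the matter either.

The primary endpoint will therefore be sedimented fraction, 1 − A/A₀, where A is protein absorbance after ultracentrifugation and A₀ is the never-frozen value. Both additives will be tested from 0.1 mM to at least 100 mM. We will select a formulation with no measurable loss after five cycles, even if the scattering slopes favor another.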